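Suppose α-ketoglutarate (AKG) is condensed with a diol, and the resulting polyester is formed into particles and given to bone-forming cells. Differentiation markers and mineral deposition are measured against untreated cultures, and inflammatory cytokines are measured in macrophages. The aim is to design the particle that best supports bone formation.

Hydrolysis gives moles of diol equal to moles of AKG. Cells engulfing particles therefore receive both, and diol harm can outweigh AKG benefit. Optimizing for slow breakdown ignores this cost: hydrophobic 1,10-decanediol yields particles that hinder differentiation and worsen macrophage inflammation. Hence, choose by tolerability. React 1,8-octanediol with equimolar AKG (120 °C, vacuum, 36 hours) for particles that enhance differentiation and hardly alter cytokines. Smaller, more hydrophilic versions do better still. Toxicity is only the probable explanation, so check finished particles in your target cells against untreated, diol-only and size-matched PLGA controls.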